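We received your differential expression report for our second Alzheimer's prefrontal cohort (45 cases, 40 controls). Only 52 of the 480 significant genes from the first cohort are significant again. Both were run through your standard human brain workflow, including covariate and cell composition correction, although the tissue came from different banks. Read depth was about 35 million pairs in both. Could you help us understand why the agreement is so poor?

The likeliest explanation is limited power, and agreement may be better than 52 of 480 suggests. Discovery effects tend to be overestimated, so real changes often miss significance in a second cohort this size.

The quickest test is to plot the 480 fold changes from one cohort against the other. Chance alone would put about half in the same direction. We would consider these causes in order:

1. If most agree in direction but are smaller, power is the issue. Assess replication with correction across just those 480 genes.
2. The banks may differ in Braak stage, control definitions or dissection. Compare their records and rerun with matched criteria, since controls with early pathology weaken the contrast.
3. RNA quality or batch may track diagnosis in one cohort. Check RIN, postmortem interval and library type, then try adding degradation measures or surrogate variables.
4. Composition correction may remove more signal where neuronal loss tracks diagnosis more tightly. Better agreement without it would point to this, and we would report both models.

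If directions remain near chance, treat the first list as unconfirmed. Otherwise, we recommend a meta-analysis of both cohorts, checked against an independent dataset such as ROSMAP.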